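A biosensor designer would naturally assume that adding a proven targeting peptide sends a working sensor into mitochondria. Yet one NADPH sensor glows in the cytosol instead, and gets in only when the flexible linker joining its two parts is shortened. The reason is unknown.

The general point is that an address does not ensure arrival. Where a molecule collects may simply be where its transport stopped.

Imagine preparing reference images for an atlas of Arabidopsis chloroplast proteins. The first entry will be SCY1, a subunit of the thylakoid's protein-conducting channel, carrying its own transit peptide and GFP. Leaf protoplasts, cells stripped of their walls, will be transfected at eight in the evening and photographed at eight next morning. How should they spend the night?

SCY1 too depends on transport beyond what its entry signal promises. It must cross the stroma, the chloroplast's fluid interior, and a halt there would put the wrong compartment in the atlas.

Unlike the sensor, it needs no rebuilding. It needs light, probably because illuminated thylakoids have more proton motive force to drive insertion. After a dark night it is imported but remains stromal.

Grow the donor plants with their 12-hour day running overnight, and keep the transfected cells under the same lights, in W5 solution at 22 °C. Keep a second plate dark to display import separately from delivery. Check both against stromal and envelope markers, and use the illuminated cells, where GFP should follow chlorophyll, for the atlas.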